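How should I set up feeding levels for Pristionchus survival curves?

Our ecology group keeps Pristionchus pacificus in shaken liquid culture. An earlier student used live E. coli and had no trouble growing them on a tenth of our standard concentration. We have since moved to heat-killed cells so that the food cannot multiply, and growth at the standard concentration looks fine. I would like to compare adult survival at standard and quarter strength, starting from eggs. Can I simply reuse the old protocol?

An adult survival curve comes from two events in sequence: an animal first grows up, and later it dies. Food supplied from the egg onward affects both, so it decides who enters your curve as well as how long they last.

Your old protocol cleared the first hurdle with live cells. Heated cells can leave far less room, probably because heat destroys something larvae need. For C. elegans, even half of an adequate heated ration can cause arrest as dauer larvae, and experience with live food can overstate the safe dilution more than tenfold. That estimate is weakly supported and may not transfer to Pristionchus, so check your own cultures.

First, standardize the heating temperature and duration, food storage and worm density. Then, if your question allows it, grow everyone at standard strength, wash the young adults, and assign them to standard or quarter strength. This is the change that matters most. If you rear them on live cells instead, plate some of the final wash to check for carryover.

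If scarcity must begin at hatching, run a pilot with your actual batch at 200, 100, 75, 50 and 25 percent, alongside equivalent live cultures. Count the proportion of adults each day for a week or so. Dark, slender larvae without pharyngeal pumping suggest dauer. Survival in 1 percent SDS confirms this in C. elegans, but validate that test on known dauers of your species.

Use quarter strength only if almost all the animals mature on it. Otherwise, choose a milder cut, a richer standard or an adult start. A handful of adults from a mostly arrested flask is a biased sample. Build the timetable around the development you observe, confirm maturity in both groups before scoring deaths, and repeat the check whenever you make more food.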